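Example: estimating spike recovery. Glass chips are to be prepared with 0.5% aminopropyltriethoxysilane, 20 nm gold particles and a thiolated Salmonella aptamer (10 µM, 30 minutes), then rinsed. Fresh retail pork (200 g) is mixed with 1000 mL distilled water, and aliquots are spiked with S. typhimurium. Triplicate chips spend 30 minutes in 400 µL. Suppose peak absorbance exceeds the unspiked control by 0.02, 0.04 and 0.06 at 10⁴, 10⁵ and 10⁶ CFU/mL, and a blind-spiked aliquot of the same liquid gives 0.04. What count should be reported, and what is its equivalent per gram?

Report about 10⁵ CFU/mL, equivalent to about 5 × 10⁵ CFU per gram of pork.

The signal rises by 0.02 for each tenfold increase in count, and the blind aliquot's 0.04 matches the middle standard. Since 1000 mL of water was used for 200 g of pork, each gram corresponds to 5 mL, giving 10⁵ CFU/mL × 5 mL/g = 5 × 10⁵ CFU/g. The 400 µL incubation volume needs no correction because it is the same for standards and unknown.

Could the pork's own bacteria distort this by sticking to the chip or blocking capture? They would have to affect the unknown differently from the standards, and all are aliquots of the same liquid. Their background signal is subtracted with the unspiked control, while any reduction in capture is already built into the calibration. The steady rise across the standards also shows that the chips still respond to Salmonella over this range. The estimate stands, and if the blind spike was 10⁵ CFU/mL, recovery is nominally 100%.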